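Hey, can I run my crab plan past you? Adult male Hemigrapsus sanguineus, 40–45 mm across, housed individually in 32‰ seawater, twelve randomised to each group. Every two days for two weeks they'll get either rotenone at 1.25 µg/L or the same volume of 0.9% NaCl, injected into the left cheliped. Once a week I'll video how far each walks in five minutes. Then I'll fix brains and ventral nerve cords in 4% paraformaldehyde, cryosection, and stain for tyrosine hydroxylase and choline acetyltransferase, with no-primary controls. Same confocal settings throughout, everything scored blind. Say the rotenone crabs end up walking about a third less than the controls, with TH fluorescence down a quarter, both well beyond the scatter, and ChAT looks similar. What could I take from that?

What catches my eye is the seven or so injections into one cheliped, using saline at roughly a third of the osmolality of these crabs' haemolymph. Handling, puncture and a little local osmotic stress could all affect how far a crab walks, and perhaps its catecholamine staining too. But your controls get the same needle, volume, site and schedule, so with the rotenone made up in that saline, those effects fall on both groups. They could shift the baseline or add scatter, but to create your difference they would have to fall harder on the rotenone crabs for some reason other than the drug. With random allocation and blind scoring, I see no reason to expect that. Injected controls are the right comparison here.

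So you could take the result at face value. Under this regimen, rotenone reduces walking by about a third and lowers TH immunoreactivity by about a quarter in adult males. Twelve crabs per group, with differences well beyond the scatter and the crab as the unit of analysis, is good support for both statements.

The similar ChAT signal adds something useful. It argues against a general loss of neurons or poorer tissue preservation in the treated animals, and suggests that the catecholaminergic system, which is probably mostly dopaminergic here, is more sensitive than the cholinergic one. Give the confidence interval for the ChAT difference so readers can see how large a change you can exclude.

When you write it up, call the finding reduced TH immunoreactivity, since intensity can fall through less enzyme per cell as well as through fewer cells. Likewise, say that the motor deficit accompanies the TH change, as you haven't tested whether one causes the other. That is a Parkinson-like pattern in a crab, and I'd run the experiment as planned.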